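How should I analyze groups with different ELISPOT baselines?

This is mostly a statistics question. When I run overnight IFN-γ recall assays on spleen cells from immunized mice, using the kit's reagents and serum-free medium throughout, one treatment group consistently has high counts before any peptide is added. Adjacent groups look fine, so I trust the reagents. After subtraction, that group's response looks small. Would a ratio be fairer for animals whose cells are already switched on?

Neither calculation can tell you whether they were already switched on. The kit medium may be activating them on the plate. One immunogen can prime a response to a medium ingredient that the adjacent groups ignore. If those cells also recognize your peptide, subtraction undercounts them, and a ratio will not repair that.

Instead, plate every animal's cells side by side in kit medium and base RPMI. For assays of a day or less, RPMI needs only glutamine (2 mM), nonessential amino acids (0.1 mM), and customary pyruvate and penicillin-streptomycin. Leave out all serum and protein supplements. Each medium gets unstimulated, irrelevant-peptide and cognate-peptide wells, with 400,000 cells each and peptides at 20 µg/mL. Run both media even with frozen leftovers.

Look for a baseline that drops only in RPMI while cognate minus unstimulated counts survive. That indicates medium-dependent background, so use RPMI for every treatment. Losing both signals warrants checking viability and a positive control. Two high baselines make prior activation more credible, but don't establish it. How often this happens is poorly known, so report the counts without interpretation until you have checked.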